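A maize geneticist would naturally expect both ends of a transposon insertion to appear in deep sequencing. Yet one end often yields few reads or none, probably because neighbouring sequence affects amplification and alignment. Even equal starting amounts can emerge from a shared procedure unequal.

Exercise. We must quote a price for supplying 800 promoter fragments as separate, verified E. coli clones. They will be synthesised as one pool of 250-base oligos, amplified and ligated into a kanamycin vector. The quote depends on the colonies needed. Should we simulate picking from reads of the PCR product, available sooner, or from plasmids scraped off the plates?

Solution. Many sequences pass through one recovery process, and such processes favour some members. Promoters correspond to insertion ends, and cloning to their recovery, so the earlier simulation risks underpricing the job. A transposon can be found by its other end, but a missing promoter has no substitute.

Choose the plates. For unknown reasons, cloning can badly skew balanced, equal-length pools. Limited evidence puts amplicon forecasts roughly 10 to 45 percentage points too high, and extra picking barely helps. Scrape far more colonies than you will pick, sequence with minimal amplification, and keep sister plates for picking. Simulate from those frequencies, allowing for faulty clones, and include resynthesis of missing promoters in the quote.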